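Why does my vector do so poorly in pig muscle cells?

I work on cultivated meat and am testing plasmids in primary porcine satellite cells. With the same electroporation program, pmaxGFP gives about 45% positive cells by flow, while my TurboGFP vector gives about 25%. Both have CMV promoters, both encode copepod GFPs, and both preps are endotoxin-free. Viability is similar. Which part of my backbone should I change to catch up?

Leave it alone until you have compared the backbones with an identical reporter. Two copepod GFPs are not interchangeable. Swapping the kit's aggregating protein for nonaggregating TurboGFP can dim cells enough that weak expressers vanish into autofluorescence, which looks like worse transfection.

Cut the GFP out of pmaxGFP and insert yours, keeping your Kozak context and the same position in the transcript. Run your plasmid (A), that clone (B) and untouched pmaxGFP (C) at equal molar doses, gating on cells given a nonfluorescent plasmid. Do this on several days, and calculate each day's A/B and B/C for percent positive and intensity.

If A/B is about one and B/C is below one, the insert accounts for your shortfall. If A/B is clearly below one, start with the promoter region and intron. The reporter effect has not been widely characterized, so let B/C tell you its size in pig cells. Before blaming DNA entry, measure it, for instance by plasmid qPCR on isolated nuclei.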